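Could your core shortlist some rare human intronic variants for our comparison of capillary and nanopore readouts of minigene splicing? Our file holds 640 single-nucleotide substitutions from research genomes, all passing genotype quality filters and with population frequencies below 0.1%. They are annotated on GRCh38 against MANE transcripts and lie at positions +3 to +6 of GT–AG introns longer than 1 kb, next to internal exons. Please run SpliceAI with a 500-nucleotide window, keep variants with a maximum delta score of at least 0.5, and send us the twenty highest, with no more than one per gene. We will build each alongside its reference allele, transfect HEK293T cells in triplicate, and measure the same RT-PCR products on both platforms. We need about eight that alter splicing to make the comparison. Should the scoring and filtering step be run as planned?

The shortlist has to supply about eight splice-altering variants from twenty, a success rate of 40%. It does not have to represent all 640 or establish pathogenicity, so missed variants and a bias towards strong effects cost little.

A high score could mislead if the input were wrong or outside the model's competence. Here the genotypes have passed quality filters, the assembly and transcripts are specified, and substitutions avoid the alignment ambiguities of indels. Positions +3 to +6 of GT–AG introns form part of the donor sequence recognised by U1 snRNA, where prediction is comparatively reliable. The 500-nucleotide window covers the affected donor and the nearby cryptic sites most likely to replace it. A maximum delta score may reflect a gained site as well as a lost one, but either can yield an altered product for the two platforms to measure.

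Could too few variants pass? Only about 3% of the file needs to reach 0.5, in distinct genes. Substitutions in this region, particularly at +5, often weaken donors substantially, so a shortage is unlikely and would be obvious before any cloning began.

The larger uncertainty is the move from genomic sequence to a minigene in HEK293T cells. Long introns will have to be shortened, and some exons may be poorly included even with the reference allele, or may tolerate the variant in their new setting. However, donor recognition uses machinery common to all cell types, and each variant has its own reference construct, so skipping caused by the vector will not be credited to the substitution. The design can absorb twelve such failures. PCR may favour shorter products, but both platforms receive the same material, so that bias does not undermine their comparison or bear on the filter.

Eight successes cannot be guaranteed, but they are very likely among the twenty highest scorers, and further predictors or filters would add work without addressing any evident weakness. The scoring and filtering should be run as planned.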